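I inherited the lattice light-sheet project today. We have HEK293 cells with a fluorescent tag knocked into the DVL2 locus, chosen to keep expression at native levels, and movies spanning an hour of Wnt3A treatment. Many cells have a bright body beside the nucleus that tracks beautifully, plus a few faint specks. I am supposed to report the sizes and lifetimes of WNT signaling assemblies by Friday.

Native expression doesn't protect me here. HEK293 makes adenoviral E1B-55k, which pulls endogenous DVL2, AXIN1, APC and tankyrase together, usually into a single perinuclear aggregate of 1–4 µm. My best tracks could be following that.

Still, location proves nothing, and some labs see mostly diffuse DVL2, so I need to check our clone. I'll fix cells after filming, stain E1B-55k, fill its shell in three dimensions, and report overlapping tracks separately. Before trusting any Wnt effect, I'll repeat the movies after E1B-55k knockdown and in a line that never had the protein.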